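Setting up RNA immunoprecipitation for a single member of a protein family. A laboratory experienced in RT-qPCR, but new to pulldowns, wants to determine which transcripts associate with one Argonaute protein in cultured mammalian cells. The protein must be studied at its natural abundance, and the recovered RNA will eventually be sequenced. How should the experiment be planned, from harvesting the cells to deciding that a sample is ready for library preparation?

Use native RIP, first proving that the antibody captures only your Argonaute, ideally using knockout cells, because the paralogues are very similar. Failing that, tag the endogenous gene.

For each of three replicates, lyse 10 to 20 million cells in cold, buffered 150 mM KCl and 0.5% NP-40 with RNase and protease inhibitors. Clear, save 5% as input, and rotate with 5 µg of antibody on magnetic beads for three hours at 4°C, alongside IgG and knockout controls. Wash five times, blot a tenth and extract the rest with TRIzol and glycogen.

Proceed when the blot shows specific capture, input RIN exceeds 8, and known targets are enriched roughly fivefold over controls while non-targets aren't. Use low-input, random-primed libraries, sequencing inputs too. Choose eCLIP if you need direct binding sites.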